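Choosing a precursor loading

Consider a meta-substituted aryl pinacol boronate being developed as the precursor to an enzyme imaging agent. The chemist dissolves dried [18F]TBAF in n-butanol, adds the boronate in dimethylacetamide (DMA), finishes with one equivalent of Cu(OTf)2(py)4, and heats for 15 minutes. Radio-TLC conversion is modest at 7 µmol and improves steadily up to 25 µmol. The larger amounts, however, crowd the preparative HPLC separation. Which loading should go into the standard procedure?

No loading should be chosen from this series yet. Adding copper last gives it no time alone with fluoride, and extra precursor may merely be compensating for that omission. A short preliminary stir can roughly double conversion at the low end of the range. Early formation of a copper–fluoride complex is the suggested explanation, although it has not been demonstrated.

Dissolve the dried fluoride in 200 µL n-butanol and introduce only the copper complex, about 4.9 mg in 100 µL DMA. **Stir for 5 minutes at room temperature before any boronate enters the vial.** Follow with 7 µmol of boronate in 300 µL DMA, stir at 110 °C for 10–15 minutes, then cool and quench with 1 mL water.

Support for this practice is narrow, so test each new substrate in replicate with and without the stir. Then rebuild the loading curve with the stir included, reducing copper and boronate together for as long as conversion remains acceptable. Five minutes is a working value, and the step should not be expected to rescue a hindered, ortho-substituted precursor.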